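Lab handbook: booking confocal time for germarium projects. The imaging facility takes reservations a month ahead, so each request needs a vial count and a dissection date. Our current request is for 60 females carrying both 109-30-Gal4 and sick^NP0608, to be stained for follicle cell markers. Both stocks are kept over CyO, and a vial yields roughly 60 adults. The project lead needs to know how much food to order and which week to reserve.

1. Check the driver's host gene before booking. 109-30-Gal4 sits in *sickie* (*sick*) and fails to complement lethal sick^NP0608. The requested females would have both copies impaired, so expect essentially none.
2. Hold the food order. The usual one-third ratio suggests six vials, but it assumes the genotype lives. Adding vials cannot overcome lethality.
3. Run a small pilot if you need confirmation, because the lethality was reported without counts and rare survivors are possible. If all n adults are curly, the approximate 95% upper limit on the wanted class is 3/n.
4. Choose a genotype that can reach the microscope. For expression, cross each Gal4 insertion separately to a reporter. For loss of function, drive *sick* RNAi with 109-30-Gal4, using temperature-sensitive Gal80 to confine knockdown to adults.
5. Put the driver in the controls too, since it already impairs one *sick* copy.
6. Reserve time after piloting the replacement cross. With a measured usable fraction f and A adults per vial, N females take 2N/(Af) vials on average.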